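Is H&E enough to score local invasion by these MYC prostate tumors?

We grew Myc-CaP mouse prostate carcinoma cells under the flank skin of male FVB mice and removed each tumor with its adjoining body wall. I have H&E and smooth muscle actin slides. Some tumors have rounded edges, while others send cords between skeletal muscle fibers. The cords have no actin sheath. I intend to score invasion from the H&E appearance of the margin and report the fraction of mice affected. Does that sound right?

Yes, ordinary margin scoring suits this material.

Extra staining matters when MYC lesions develop inside the prostate's own ducts. There, a cribriform lesion can lose almost all its smooth muscle while remaining in situ with some basal cells. Calling it definite carcinoma requires infiltration together with complete loss of keratin 5 or p63.

Your tumors grew from an established carcinoma line in the flank. That site has no prostatic ducts, so there is no in situ precursor to confuse with cancer. A basal marker would not change what it means to find tumor cords among the host's muscle fibers. I would proceed as follows.

1. Write down the definition first. A reasonable one is tumor cords or nests extending between or around skeletal muscle fibers. A rounded mass that merely compresses its neighbors has a pushing border.
2. Check orientation. Sections should pass perpendicular to the interface, because a glancing cut can make a smooth bulge resemble detached nests. Mark specimens without adjoining host tissue as unassessable.
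3. Sample evenly. Examine the same number of levels at the same spacing for every tumor, since more searching finds more foci.
4. Code the slides and follow the entire margin on H&E. Record fat and muscle involvement separately, and distinguish the thin muscle layer of the skin from the body wall.
5. Follow doubtful nests into the next section. Check your injection notes too, because cells deposited directly into muscle can imitate spread from the main mass.
6. Have a colleague score a subset independently, and resolve disagreements against the written definition.
7. Divide the number of mice with invasion by the number assessable, and give a confidence interval. Include tumor size and time since implantation, as both affect the opportunity to invade.

You can leave the actin slides out of the score. At this site they mainly show vessels and myofibroblasts, and the H&E already answers your question.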